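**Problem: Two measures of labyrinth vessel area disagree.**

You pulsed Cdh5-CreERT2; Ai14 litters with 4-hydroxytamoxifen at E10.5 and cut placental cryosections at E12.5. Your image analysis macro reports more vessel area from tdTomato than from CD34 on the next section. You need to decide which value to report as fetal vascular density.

Both circulations have tdTomato-positive borders after this pulse. Sinusoidal trophoblast giant cells and MCT1-positive syncytiotrophoblast I are labeled around maternal blood, while endothelium and about 70% of hematopoietic progenitors are labeled on the fetal side. MCT4-positive syncytiotrophoblast II remains negative between them. Thresholding red therefore counts maternal spaces as vessels.

Report CD34-defined vessel area divided by labyrinth area. The pattern is thinly documented and no correction factor is known, so verify it by confocal imaging with both MCT1 and MCT4. The surplus red should lie on the maternal side of MCT4.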